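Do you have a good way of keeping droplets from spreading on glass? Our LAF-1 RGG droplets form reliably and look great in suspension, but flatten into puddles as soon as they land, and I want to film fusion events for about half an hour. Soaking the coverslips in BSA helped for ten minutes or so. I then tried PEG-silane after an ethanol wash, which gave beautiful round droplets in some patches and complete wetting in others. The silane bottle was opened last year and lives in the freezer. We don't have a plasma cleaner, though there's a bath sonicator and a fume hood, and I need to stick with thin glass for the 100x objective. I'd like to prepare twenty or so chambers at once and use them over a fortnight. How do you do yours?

I'd switch to Pluronic F-127 on hydrophobic glass, which needs no plasma cleaner and generally works well for RGG droplets. Your patchy PEG coating probably reflects inadequate cleaning, since ethanol alone doesn't activate glass, perhaps compounded by hydrolysed silane.

Sonicate #1.5 coverslips in 2% Hellmanex for 20 minutes, rinse, then sonicate in 1 M KOH for 20 minutes. Rinse thoroughly in ultrapure water, which should sheet evenly, and dry completely. In the hood, cover them with Sigmacote for about a minute, drain, dry, rinse with water and dry again. Water should now bead everywhere. Attach adhesive wells or silicone gaskets and store your twenty chambers dry and dust-free, where they should easily last a fortnight.

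On the day, fill each with 1% F-127 for 30 to 60 minutes, then wash five times with assay buffer. Always leave liquid covering the glass, because drying ruins the layer. Add the sample and seal the chamber, as evaporation over half an hour shifts both salt and protein concentration. Test one chamber for the full filming time before making the batch.

If droplets still spread, check the water beading first, then try leaving about 0.01% F-127 in the buffer, confirming that droplet formation is unchanged. If they roll around too much, let them settle for five minutes and allow the stage temperature to stabilise.

The fallback is covalent PEG, which is also better if you need to avoid surfactant. Use the same cleaning, then fresh mPEG-silane at about 5 mg/ml in 95% ethanol with 1% acetic acid for an hour or two, rinse, dry and bake at 70 °C for 30 minutes. Store the coverslips desiccated at −20 °C, and let both them and the silane bottle reach room temperature before opening, since condensation is what usually spoils them.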